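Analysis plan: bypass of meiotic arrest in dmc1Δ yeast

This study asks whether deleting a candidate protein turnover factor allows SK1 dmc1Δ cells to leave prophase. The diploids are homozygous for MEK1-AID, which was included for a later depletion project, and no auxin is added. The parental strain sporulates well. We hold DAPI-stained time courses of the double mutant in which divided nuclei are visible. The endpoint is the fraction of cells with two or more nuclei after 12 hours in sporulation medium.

Rationale. MEK1-AID will be analyzed as a mutant allele. An uninduced degron can reduce protein abundance, even where TIR1 is absent. Because Mek1 maintains the dmc1Δ arrest, a level sufficient for ordinary sporulation may be insufficient to hold these mutants in prophase. Neither the healthy parent nor the common background controls for this, and published dmc1Δ values cannot serve as the baseline.

Strains. The decisive comparison is between tagged and untagged mutants. We will first build MEK1-AID dmc1Δ and the double deletion with native MEK1. The final panel will comprise wild type, both single deletions and the double deletion with each MEK1 allele, sporulated in parallel.

Abundance. Uninduced samples at matched meiotic stages will be probed with anti-Mek1, because anti-tag antibodies cannot detect the native protein. A reduction of around tenfold is possible, but that estimate derives from a single, different protein and does not predict ours.

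Estimation. Separately for each MEK1 allele, we will calculate:

Deletion effect = divided fraction in the double mutant − divided fraction in dmc1Δ.

Confidence intervals will use independent cultures as replicates.

Interpretation. Bypass that persists with native MEK1 will be attributed to the candidate deletion. Bypass in tagged dmc1Δ alone will identify the tag as a suppressor. Bypass requiring both alterations will be reported as a joint effect. If abundance and mutant phenotypes are unaffected by tagging, conventional interpretation will apply.

Follow-up. Any dosage explanation will be tested by returning Mek1 to its normal level, which should reinstate arrest, or by expressing less untagged Mek1, which should reproduce bypass. Continued arrest in the untagged double mutant will not eliminate the candidate, since other stabilized substrates could independently prevent division. Where such a substrate is suspected, we will deplete it and repeat the test.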